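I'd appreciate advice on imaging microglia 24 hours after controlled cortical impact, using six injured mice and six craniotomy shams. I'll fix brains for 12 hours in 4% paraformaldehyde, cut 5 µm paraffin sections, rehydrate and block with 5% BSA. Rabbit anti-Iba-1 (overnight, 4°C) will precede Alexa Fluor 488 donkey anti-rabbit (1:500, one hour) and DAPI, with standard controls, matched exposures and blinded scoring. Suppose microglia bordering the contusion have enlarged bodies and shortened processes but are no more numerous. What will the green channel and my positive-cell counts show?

Iba-1 is a cytoplasmic protein present in both resting and activated microglia, as well as macrophages, so staining fills out the cell's shape in either state. Activation tends to raise its expression, but a brighter cell still counts only once.

Could the secondary make other cells look positive? Injured tissue contains leaked mouse IgG, but that chiefly troubles anti-mouse secondaries. Your diluted anti-rabbit on blocked sections should give little background, and the no-primary section among your standard controls would reveal it. Faint haze would not resemble branched cells anyway.

In shams, expect small green cell bodies with fine processes, many appearing as fragments because the sections are only 5 µm thick. Beside the contusion, expect plumper, probably brighter cells with short, thick processes. Counts of green cells containing a DAPI nucleus should be about the same per mm² in both groups. The response will show in morphology, so have your blinded scorer record soma area and visible process length alongside the counts, treating each mouse as one replicate.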